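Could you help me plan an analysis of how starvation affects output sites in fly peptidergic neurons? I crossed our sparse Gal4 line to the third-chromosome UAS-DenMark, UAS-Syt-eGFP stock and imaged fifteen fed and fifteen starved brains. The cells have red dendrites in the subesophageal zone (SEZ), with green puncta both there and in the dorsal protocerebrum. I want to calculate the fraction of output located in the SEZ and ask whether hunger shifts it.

First establish whether the SEZ puncta belong to your cells. This reporter can produce green staining there with unrelated drivers, which would inflate your fraction or create it entirely. Your sparse line and replicates offer no protection, since every fly has the reporter. The evidence is qualitative and the size of the effect is unknown, so measure it in your stock.

1. Cross the same stock to flies without Gal4. Prepare fed and starved progeny alongside fresh experimental flies, with identical staining and imaging. This is the essential step.
2. Use the variation among those controls to set a threshold for each region and feeding condition.
3. Map the neurons separately with a membrane marker. Count only puncta that follow their branches in single optical sections and clearly exceed the controls at that location.
4. For each brain, divide accepted SEZ puncta by all accepted puncta, then compare the groups.
5. If the signal stays ambiguous, use tagged Bruchpilot-short with its own driverless control.

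Until then, report only that labeling suggests SEZ input and protocerebral output, noting that the SEZ puncta could be reporter background.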